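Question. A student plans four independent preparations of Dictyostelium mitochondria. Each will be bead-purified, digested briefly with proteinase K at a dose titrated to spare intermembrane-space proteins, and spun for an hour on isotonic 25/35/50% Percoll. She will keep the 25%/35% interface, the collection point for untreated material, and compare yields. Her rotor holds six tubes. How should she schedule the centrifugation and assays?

Model answer. Most people would worry about the protease breaching the organelles, but the dose is chosen to leave the intermembrane space protected.

The weaker assumption is that a collection point established for untouched particles still applies once their surfaces have been digested. Particles from a homogenate can be clusters of unlike things, with a density between those of their components. Break up the cluster and each component seeks its own level.

Her mitochondria may be joined by proteins to lighter membranes. If digestion separates them, four tubes harvested at the upper interface could give consistently poor yields, while the missing organelles went out with the waste. Running all four at once would spend every preparation before she found out.

In Acanthamoeba, proteinase K shifts intact mitochondria from 25%/35% down to 35%/50%, probably by releasing such membranes, whereas beads leave the interface unchanged. Dictyostelium might shift less or not at all, so the timetable should begin with a pilot. She should split one preparation into digested and undigested portions, spin them together at about 42,000 g for 60 minutes at 4 °C, and collect both interfaces from each. Time must then be allowed for mitochondrial and contaminant markers on all four fractions, and an integrity check. The remaining three preparations, each with its untreated partner, fit into one further spin, to be harvested where the pilot locates the mitochondria.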